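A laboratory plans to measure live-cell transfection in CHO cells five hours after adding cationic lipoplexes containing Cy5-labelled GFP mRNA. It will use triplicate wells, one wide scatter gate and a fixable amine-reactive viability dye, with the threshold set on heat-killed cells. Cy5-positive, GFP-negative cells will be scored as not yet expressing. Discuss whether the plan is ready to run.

Model answer: Five hours might seem too early, but mRNA needs no nuclear entry and can give detectable GFP by then. More important, the exclusion test is validated on one kind of injury and applied to another. A probe that recognises grossly killed cells may overlook subtler damage, leaving incapable cells in the denominator. Any harmed by the lipoplexes would then lower the apparent efficiency and be mislabelled as slow.

Lipid nanoparticles can do this to HeLa cells within hours. The damaged cells lose forward scatter and express almost nothing despite nearly normal uptake. Only around half stain with dilute eFluor 450, though essentially all stain with propidium iodide (PI) and Annexin V. Whether lipoplexes do likewise in CHO cells needs checking.

The plan therefore requires a pilot on lipoplex-treated cells. Compare their scatter with untreated cells, and back-gate the Cy5-positive, GFP-negative events. Stain an unfixed aliquot with 5 µg/mL PI and titrated Annexin V in calcium-containing buffer for 15–30 minutes, acquiring without a wash. If scatter is unchanged and the stains agree, proceed. Otherwise, count only stain-negative, main-population cells as live.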